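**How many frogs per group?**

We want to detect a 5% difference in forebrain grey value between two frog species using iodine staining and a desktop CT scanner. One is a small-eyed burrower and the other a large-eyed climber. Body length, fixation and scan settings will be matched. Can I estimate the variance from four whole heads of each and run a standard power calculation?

**Best answer**

Your groups differ in what surrounds the measured tissue. Dense surroundings alter the X-ray spectrum and can lower nearby readings, and because this repeats in every specimen, replication won't average it away.

Fish lenses become dense enough in iodine to cause such beam hardening. I would suspect frog lenses too. Your climber's forebrain might then read lower simply because its lenses are bigger, and more animals would only make you surer of a false difference.

Use the pilot to compare heads with and without lenses in each species, checking for streaks and shifted values. Borrow the fish procedure: before staining, incise each corneal margin, detach the lens and remove it, leaving the eye cup behind. Keep the skull closed, as works for small fish, and replace the stain daily while scans track its progress. If removal matters, make it standard and calculate your sample size from those heads alone.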